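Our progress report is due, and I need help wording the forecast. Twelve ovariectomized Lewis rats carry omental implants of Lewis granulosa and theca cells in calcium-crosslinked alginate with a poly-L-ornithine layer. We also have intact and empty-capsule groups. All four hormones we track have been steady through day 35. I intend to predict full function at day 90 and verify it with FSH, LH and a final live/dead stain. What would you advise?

You could end up reporting full function while estradiol has been sinking for weeks. In such implants it can wane from around day 40-60, though remaining above untreated levels. Meanwhile progesterone can stay constant, gonadotropins low, and capsules intact, viable and nearly free of fibrosis.

Write that a partial late fall is possible and will be tested. Outcomes differ across labs for reasons still unknown, and calcium beads injected uncoated under the skin can maintain estradiol for 12 weeks.

The essential change is to assay estradiol weekly, with the other hormones, right through day 90. Examine each rat's trend after day 40. Then divide the treated-minus-empty difference in mean estradiol at day 90 by that difference at day 30. A ratio near one indicates maintained output.

Add von Kossa staining at retrieval. If estradiol is the only hormone falling, look to the gel ahead of luteinization, with calcification as an unproven explanation. For your next cohort, pilot strontium chloride crosslinking and retain a calcium arm, each with matching empty capsules. Strontium may prevent mineral and preserve secretion, but the evidence is slim enough to need that comparison.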